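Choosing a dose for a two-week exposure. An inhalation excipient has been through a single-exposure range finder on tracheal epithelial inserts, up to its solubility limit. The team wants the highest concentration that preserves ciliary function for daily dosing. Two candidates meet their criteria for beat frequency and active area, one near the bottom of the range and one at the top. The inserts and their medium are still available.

Likely cause: The top concentration may have destroyed the epithelium. Both video measures rely on the same flicker and can rebound together after cell death, so their agreement cannot justify that dose.

Remedy: Run resazurin and lactate dehydrogenase assays now. Calculate 100 × (sample − blank)/(vehicle − blank) from resazurin, using vehicles matched for donor and run. Mark inserts under 50% with high enzyme leakage as cytotoxic, refit both measures without them, and choose among surviving concentrations. The cutoff is tentative, so check histology and whether 30% or 70% changes your choice.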